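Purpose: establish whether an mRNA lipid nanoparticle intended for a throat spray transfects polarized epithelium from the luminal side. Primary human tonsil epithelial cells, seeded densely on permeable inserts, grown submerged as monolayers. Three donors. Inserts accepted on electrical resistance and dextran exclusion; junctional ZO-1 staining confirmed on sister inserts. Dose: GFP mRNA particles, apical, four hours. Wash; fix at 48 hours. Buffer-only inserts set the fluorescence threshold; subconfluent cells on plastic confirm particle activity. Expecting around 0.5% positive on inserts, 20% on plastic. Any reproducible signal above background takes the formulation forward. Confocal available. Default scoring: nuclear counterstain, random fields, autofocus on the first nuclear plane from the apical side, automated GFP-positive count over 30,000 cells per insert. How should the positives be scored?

At 0.5%, a count of 30,000 cells yields about 150 positives per insert, with a counting error near 8%. Numbers are therefore adequate. Buffer-only inserts account for autofluorescence, and the plastic control establishes particle activity.

The next issue is which cells those 150 would be. If unpolarized cells transfect at about 20%, as expected on plastic, an exposed unpolarized population of just 2.5% would supply the entire signal. Far fewer could give a signal above background. Tonsil epithelium naturally stratifies, and dense seeding can leave cells resting on top of the junctional layer, where they meet the dose directly.

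The barrier checks do not exclude this. Cells lying on a sealed sheet neither lower its resistance nor admit dextran, and ZO-1 on sister inserts says nothing about an individual positive cell. Autofocus on the first apical nuclear plane would actually favor overlying cells. Since the same culture behavior could recur in all three donors, reproducibility would not prevent a false decision to advance.

Each positive must therefore be located relative to the junctions. The dosed inserts should be stained for ZO-1 and nuclei, and the random fields acquired as confocal stacks from the membrane to above the highest cell. Automated detection can still find candidates, leaving a manageable 150 or so per insert to inspect in orthogonal views.

A GFP-positive cell should count only if it lies within the intact monolayer, reaches the lumen and has a continuous apical ZO-1 ring shared with its neighbors. Overlying or extruding cells, and those at gaps or insert edges, are tallied separately. The formulation advances only if the integrated positives, as a fraction of monolayer cells, reproducibly exceed identically scored buffer controls.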